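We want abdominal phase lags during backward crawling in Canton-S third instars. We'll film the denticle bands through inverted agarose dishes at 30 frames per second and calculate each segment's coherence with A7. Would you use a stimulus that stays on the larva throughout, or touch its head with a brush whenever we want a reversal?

Camera speed is the usual concern, but yours gives about five frames per intersegmental delay, which is adequate.

More important is that coherence describes a continuing rhythm, while a touch is over in an instant. A passing stimulus can start a behaviour without keeping it going, leaving too few repeats to analyse. Left alone, larvae seldom string together more than two backward waves, so with the brush you risk plenty of reversals and hardly any dependable phases.

Use the lasting stimulus, specifically a single filament of dental floss tied around the thorax. Why this works is unknown, but it induces bouts of 3–10 backward waves, with abdominal phases not detectably different from those of the isolated nervous system. Pilot the handling: blot the larva, slip an overhand loop over its head, and tighten it ahead of the first abdominal denticle band until it indents without cutting. Trim the ends, leave it on, and analyse straight bouts of three or more waves.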